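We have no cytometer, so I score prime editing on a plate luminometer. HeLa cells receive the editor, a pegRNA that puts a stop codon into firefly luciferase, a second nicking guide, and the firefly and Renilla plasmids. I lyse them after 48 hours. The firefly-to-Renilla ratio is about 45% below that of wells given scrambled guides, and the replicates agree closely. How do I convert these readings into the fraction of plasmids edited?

You will need DNA for that fraction. Light output reflects luciferase protein, which a targeted nickase can depress without installing an edit or reducing the mRNA. Scrambled guides miss this effect, and Renilla cannot be assumed to cancel it, so 45% is probably an overestimate.

On your next plate, keep the scrambled wells (N) and the editing wells (P). Add wells (K) in which the editor is replaced by H840A nickase with no reverse transcriptase. These must receive both the same pegRNA and the same second nicking guide. Prepare sister wells for DNA, and harvest everything at 48 hours.

Send the firefly amplicon for deep sequencing. Your answer is the share of all aligned reads that contain exactly the planned change, with indels listed on their own.

From the Renilla-normalized readings, calculate 1 − K/N to see how much light targeting alone removes. Its size has to be measured for luciferase in your cells. You can approximate editing-associated loss as 1 − P/K, but that formula is unproven, so defer to sequencing if the two conflict.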